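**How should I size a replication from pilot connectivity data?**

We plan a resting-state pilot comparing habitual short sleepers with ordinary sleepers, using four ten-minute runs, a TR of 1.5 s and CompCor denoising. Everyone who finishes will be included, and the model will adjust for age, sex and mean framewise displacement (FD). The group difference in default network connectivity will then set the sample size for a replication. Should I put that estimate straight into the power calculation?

**Best answer**

Before calculating, look at what the estimate is adjusted for. A disturbance that varies from moment to moment enters your model as a single average. Averaging discards how the disturbance is distributed in time, so groups can be level on that number while differing in ways that still affect the measurement.

Your short sleepers might lie still between occasional jerks while the others jitter steadily. Any connectivity difference this produces would be credited to sleep. Its direction can't be predicted, so you could recruit too few people or too many, and a replication using the same model could repeat the artefact.

Mean FD captures only part of how people move. Spikiness, spectrum and autocorrelation form further reproducible dimensions. From each run's FD trace, compute features covering magnitude, distribution shape, frequency balance and the Hurst index, which measures persistence. Average across runs, standardize across people and run principal component analysis. Start with five component scores as covariates. Regress them out of connectivity, use partial least squares with permutations to test whether the features still predict the residuals, and add components until they don't. Then size the replication from that adjusted effect, allowing for the pilot's uncertainty.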